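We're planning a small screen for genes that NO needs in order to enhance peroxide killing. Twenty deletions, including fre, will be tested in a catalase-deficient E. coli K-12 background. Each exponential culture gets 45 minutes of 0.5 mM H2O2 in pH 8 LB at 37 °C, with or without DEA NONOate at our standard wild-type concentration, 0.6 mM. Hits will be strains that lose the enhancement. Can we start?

Your screen looks for loss of an effect, under conditions established in a background with one more target than yours. If the agent also does something that opposes the effect, removing that target may already have brought the net signal to zero. Further deletions then have no visible signal to take away.

That is the likely position here. The 0.6 mM dose earns its place in wild type by inhibiting catalase. Your strains depend on NO's other route, the respiratory block that drives iron reduction, and this is fully engaged at about 0.03 mM. The surplus NO protects against peroxide, possibly by making iron unavailable. Your reference strain would show little enhancement, and genes that really are required could go unscored.

Hold the screen until you have reset the donor dose in the catalase-deficient parent. Try 0.06 mM with 0.5 mM H2O2 first, as part of a pilot combining 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Do this in the screening vessels, since escaping gas changes the NO exposure. Your fre strain makes a useful control, because losing flavin reductase removes nearly all low-dose sensitization. Screen at the donor dose, probably 0.06–0.15 mM, where the parent is clearly sensitized and the fre strain barely responds.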